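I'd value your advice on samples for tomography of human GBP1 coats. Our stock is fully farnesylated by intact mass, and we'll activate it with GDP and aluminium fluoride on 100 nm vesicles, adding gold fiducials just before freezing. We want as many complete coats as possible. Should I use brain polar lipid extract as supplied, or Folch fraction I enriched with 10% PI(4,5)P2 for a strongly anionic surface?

The usual first worry is incomplete prenylation, but your mass measurement disposes of that. I'd think instead about the fact that the group that attaches this protein to membranes can also hold it in a polymer. When two destinations draw on one pool of subunits, a surface has to outcompete the protein's attraction to itself, and electrostatics alone won't tell you whether it can.

Here the vesicles are competing with soluble GBP1 discs and stacks. If they lose, your tomograms will be full of well-ordered protein with very few coats to analyse.

Go with the polar extract. On Folch, GBP1 can stay largely in those free polymers, and 10% PI(4,5)P2 doesn't cure this, nor does phosphatidylserine. Adding 25% cholesterol does restore binding, though the mechanism is unproven. The evidence is thin and other groups have had mixed results, so verify your lot.

Set up a pilot with 0.5 mg/ml liposomes containing 0.5% rhodamine-PE and 10 µM GBP1 labelled near the C-terminus with Alexa Fluor 488. In magnesium-containing buffer, add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. Excite at 495 nm and correct for direct acceptor excitation. Freeze grids once I590/(I590 + I520) clearly rises on activation and a stained sample shows fringed vesicles.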